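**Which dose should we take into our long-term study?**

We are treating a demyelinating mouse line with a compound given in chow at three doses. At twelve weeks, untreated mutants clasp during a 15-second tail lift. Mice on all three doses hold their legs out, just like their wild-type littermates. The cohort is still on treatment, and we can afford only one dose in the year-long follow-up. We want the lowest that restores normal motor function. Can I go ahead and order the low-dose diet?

Ordering now could mean mistaking partial rescue for full rescue and spending a year on an inadequate dose. Treatment that turns severe neuropathy into mild neuropathy could produce exactly your scores, because mildly impaired mice may only start drawing their legs together after a couple of minutes. Most wild types are still spread at six.

Retest all five groups first:

1. Once the duration is ethically approved, video a single unbroken six-minute suspension, taking down any distressed mouse.
2. Have someone unaware of treatment measure the angle between the hind legs at 1–2 and 4–5 minutes, giving one average per animal per window.
3. Compare each dose with wild types on the late angle, with confidence intervals. Subtract early from late to describe progressive closure.

A group that starts wide and ends narrower than wild types is probably still impaired. Shortlist the lowest dose that stays near wild-type values, and corroborate it by rotarod and nerve conduction. These windows are not validated for ranking doses, so inspect the minute-by-minute curves before committing.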